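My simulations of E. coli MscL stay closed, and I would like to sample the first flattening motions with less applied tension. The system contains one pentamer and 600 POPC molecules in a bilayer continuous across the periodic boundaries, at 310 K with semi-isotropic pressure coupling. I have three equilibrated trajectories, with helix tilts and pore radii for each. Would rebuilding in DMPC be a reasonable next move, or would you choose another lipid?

DMPC is a reasonable choice. The case in which I would distrust its thickness is a scaffold-bound nanodisc. With the area fixed by a belt, lipids may be stretched away from their bulk packing, and high-melting DSPC can favor expanded MscL where DMPC does not. Your bilayer is continuous, and the barostat lets its area adjust, so ordinary hydrophobic matching applies.

Rebuild in DMPC at 310 K, comfortably above its transition near 297 K. Equilibrate at zero tension with the protein restrained, and release the restraints gradually. Check that the area per lipid has settled and that the membrane far from the channel is thinner than your POPC membrane.

Next, run independent replicas in both lipids over the same series of tensions. Follow helix tilt, transmembrane height and minimum pore radius, and watch for membrane defects at the higher tensions. Thinning should make the flattened conformations more accessible, but gating is slow, so a closed trajectory at zero tension would be unsurprising. If you need a stronger mismatch, try DLPC next.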